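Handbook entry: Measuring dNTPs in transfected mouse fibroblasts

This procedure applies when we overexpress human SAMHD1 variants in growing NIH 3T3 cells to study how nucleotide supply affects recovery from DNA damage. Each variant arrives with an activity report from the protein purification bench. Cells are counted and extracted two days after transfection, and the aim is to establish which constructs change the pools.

1. Use catalytic-site D207N at matched expression as the null, because regulatory mutants that test inactive after purification can still lower cellular dNTPs.
2. Run vector and wild type alongside it, because allosteric D137A is expected between them and needs comparing with both.
3. Score each dNTP as (vector − mutant) / (vector − wild type), so that partial depletion shows up between zero and one.
4. Pilot the panel and confirm that D207N scores near zero, because reports vary between labs and the pattern may not carry over to mouse cells.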